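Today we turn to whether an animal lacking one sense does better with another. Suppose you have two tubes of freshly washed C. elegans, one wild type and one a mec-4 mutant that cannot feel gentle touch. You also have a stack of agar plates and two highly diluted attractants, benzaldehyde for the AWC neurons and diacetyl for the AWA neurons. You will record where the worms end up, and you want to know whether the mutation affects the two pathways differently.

Let both strains disperse on the plate before you give them anything to smell. After a wash, mec-4 worms huddle for about a quarter of an hour. If the odor is already there, wild type gets the fresh gradient and the mutant gets what remains. You could miss an improvement or exaggerate a defect. Could you just ignore the worms still in the middle? No, because those that left late are still in your count. Running longer won't restore the gradient either.

So plate the worms on bare agar, blot them, wait 15 minutes and check that they have separated. Then put down a microliter of odorant, with solvent opposite. Five minutes later, add azide to both spots. Had it been there all along, it could have caught aimless wanderers. Keep every plate at 18–22°C for the same time, more than 2 hours. Using only worms trapped at the spots, divide odor minus control by odor plus control.

The timings are bench experience with one allele, and the bias is inferred, so look at how long your own mutant takes.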